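After its connections are shuffled, a simulated network may contain strongly driven neurons with too little inhibition. The shuffle was meant only to erase learning, but probably upsets stability too, so the ensuing collapse exaggerates the value of learned wiring.

Likewise, mutating a bacterial small RNA to break one contact with its target can break a second. Repairing just the first then fails, hiding a genuine interaction. Each manipulation has an uncounted consequence.

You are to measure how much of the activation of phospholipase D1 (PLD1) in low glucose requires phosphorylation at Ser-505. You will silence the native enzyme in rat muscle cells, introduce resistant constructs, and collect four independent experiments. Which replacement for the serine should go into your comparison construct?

You are estimating one function's contribution by subtraction, so anything else removed enters the estimate.

- The substitution corresponds to the shuffle or RNA mutation.
- Phosphorylation corresponds to learned wiring or the first contact.
- Basal catalysis corresponds to stability or the second contact.

Losing catalysis would make all the activation appear to need phosphorylation, whatever its true share.

No analogy identifies a safe residue. At Ser-505, limited evidence favours glutamine: it retains basal activity, which alanine reportedly abolishes by an unknown mechanism. Build S505Q and assay it in normal glucose at wild-type expression. After subtracting empty-vector activity from each, the mutant-to-wild-type ratio should be near one. Elsewhere, make both mutants and choose by this ratio.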